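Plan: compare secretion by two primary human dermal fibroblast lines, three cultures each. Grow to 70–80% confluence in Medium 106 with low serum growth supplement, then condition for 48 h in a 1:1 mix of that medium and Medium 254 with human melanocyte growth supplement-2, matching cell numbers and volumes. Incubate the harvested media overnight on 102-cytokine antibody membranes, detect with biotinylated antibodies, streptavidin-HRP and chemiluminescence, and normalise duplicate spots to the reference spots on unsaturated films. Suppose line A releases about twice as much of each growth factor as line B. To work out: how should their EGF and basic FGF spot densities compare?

An antibody spot reports all of its target in the medium, whatever the source. Low serum growth supplement supplies recombinant human EGF and basic FGF, at about 10 and 3 ng/mL in complete medium, and the melanocyte supplement also supplies basic FGF. The mixture therefore starts with roughly 5 ng/mL EGF and 3 ng/mL basic FGF.

Secretion would have to rival those amounts for a twofold difference to show clearly. Dermal fibroblasts release very little EGF, and basic FGF lacks a signal peptide and stays largely with cells and matrix. A rough estimate is tens of pg/mL or less. Even 100 versus 50 pg/mL, added to 3,000, gives a ratio of only 1.02. Uptake and decay over 48 hours will lower the background, but probably not enough, particularly with heparin stabilising the FGF. Unequal consumption could shift the ratio either way, and normalising to reference spots corrects none of this.

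The EGF and basic FGF spots should therefore be about equally dense for A and B, rather than 2:1, and will mainly report leftover supplement. Cell-free medium incubated alongside would reveal that background. Comparing secretion requires washing the cells, conditioning without these supplements, and preferably using a sensitive ELISA.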